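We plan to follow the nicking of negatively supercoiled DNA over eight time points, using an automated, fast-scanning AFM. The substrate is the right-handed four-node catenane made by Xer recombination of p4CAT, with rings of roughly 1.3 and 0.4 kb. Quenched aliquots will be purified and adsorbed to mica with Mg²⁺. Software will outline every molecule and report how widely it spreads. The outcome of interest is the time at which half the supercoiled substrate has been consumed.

The conventional analysis would treat increasing spread as increasing relaxation, but that could run this curve backwards. These catenanes can be more open while supercoiled and more clustered once nicked when they are adsorbed with Mg²⁺. Faster scanning and automatic outlining measure the same deposited shapes, so the direction of the readout will be established before any fitting.

**Endpoint standards.** One portion of the starting stock will be nicked to completion and an equal portion mock-treated. Both will be quenched and purified exactly like the time points. Electrophoresis will confirm their identities independently of the images.

**Acquisition.** Every sample will adsorb for 5 minutes, using about 5 ng of DNA in about 20 µl of 10 mM Tris, 25 mM MgCl₂. Rinsing and scanning will use 20 mM HEPES pH 7.4, 3 mM NiCl₂, with pixels of 0.5–1 nm.

**Classification.** An analyst unaware of sample identity will assess about 100 molecules from each standard, drawn from three depositions. Each will be called open, taut, clustered, bow-tie or unclassified according to its crossing regions and their branches. Link type will be recorded separately. Molecules that the software cannot trace will be retained, since rejecting them would favor open shapes.

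**Alternative preparation.** If needed, we will test 30-minute adsorption from the NiCl₂ buffer on both standards. It preserves more writhe, but whether it separates these two states must be checked.

**Decision rule.** Greater spread will count as relaxation only if the supercoiled standard is clearly the more compact under the protocol used for the series. Otherwise, we will run all eight aliquots on a gel alongside the standards and take the half-time from the loss of the fully supercoiled band.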